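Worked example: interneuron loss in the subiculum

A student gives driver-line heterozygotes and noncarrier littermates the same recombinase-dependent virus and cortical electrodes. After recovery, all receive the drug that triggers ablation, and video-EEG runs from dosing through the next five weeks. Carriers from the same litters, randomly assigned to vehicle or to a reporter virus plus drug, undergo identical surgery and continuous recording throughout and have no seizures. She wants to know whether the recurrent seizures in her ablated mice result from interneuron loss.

A hasty answer that pooled all five weeks could mistake a brief burst of acute seizures for lasting epilepsy. The littermate comparison itself, however, is sound here.

Comparing carriers with noncarriers fails when the driver line seizes after injection and implantation alone, as Vgat-FlpO heterozygotes can. Genotype and ablation then offer competing explanations. This student's unablated carriers had the same operation and weeks of continuous monitoring without seizing, so she can proceed with the ordinary analysis.

1. Score every recording by the same seizure definition, without knowing the group. Use the video to exclude grooming and movement artifacts.

2. Divide each animal's weekly count by its days of usable recording. This prevents gaps in the signal from appearing as quiet periods.

3. For each week, subtract the mean daily rate in noncarriers from the mean in ablated carriers. Obtain a confidence interval by resampling mice, since seizures within one animal are not independent observations.

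4. Plot the weeks separately and show individual animals. Ablation can produce early clusters followed by a lull, so a claim of epilepsy should rest on spontaneous seizures that recur beyond the acute period.

5. Confirm the location and extent of cell loss in tissue sections.

6. Report the unablated carriers and their recording time alongside the main result. At r seizures per day, the chance of seeing none in T days is exp(−rT). A mouse averaging one seizure a week has less than a one percent chance of five silent weeks, although clustering raises that figure.

If the excess persists into the later weeks, she can conclude that ablation caused epilepsy under these conditions. No further cohort is needed to address genotype. The experiment leaves open whether the late seizures arise directly from missing inhibition or partly from damage done by prolonged early seizures.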